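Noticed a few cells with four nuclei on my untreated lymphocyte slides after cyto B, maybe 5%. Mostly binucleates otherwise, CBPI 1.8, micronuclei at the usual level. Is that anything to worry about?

No, that's normal. Cytochalasin B stops the cytoplasm dividing while the nuclei carry on, so the fastest lymphocytes get through a second mitosis and end up with three or four nuclei. About 5%, with a CBPI of 1.8 and your usual micronucleus background, indicates a healthy culture.

Count them as multinucleates in the CBPI, where all cells with more than two nuclei get a weight of three, and score micronuclei only in binucleates, since that second division is error-prone. You can keep your protocol as it is.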